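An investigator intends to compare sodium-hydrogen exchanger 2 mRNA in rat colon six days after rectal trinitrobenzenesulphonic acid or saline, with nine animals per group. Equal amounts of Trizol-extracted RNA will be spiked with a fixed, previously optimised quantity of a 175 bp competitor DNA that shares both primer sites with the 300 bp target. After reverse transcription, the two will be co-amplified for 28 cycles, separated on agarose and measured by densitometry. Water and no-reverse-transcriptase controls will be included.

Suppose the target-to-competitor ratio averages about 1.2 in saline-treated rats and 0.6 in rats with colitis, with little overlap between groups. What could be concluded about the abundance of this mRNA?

The first thing to weigh is whether bands measured after 28 cycles still reflect starting amounts. In ordinary end-point PCR, a plateau can erase differences. Here, though, target and competitor share primers and reagents in one tube, so they slow down together and their ratio is largely preserved. The shorter competitor may amplify somewhat better and binds less dye per molecule, but those biases apply to both groups and largely cancel. Heteroduplexes could distort late-cycle ratios, but both of your ratios are near equivalence, where the method works best. To explain your result, the bias would have to differ twofold between groups, which is implausible.

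A DNA competitor does not monitor RNA integrity or reverse transcription, so consistently poorer RNA from inflamed colon could lower the target signal. That would require about half the usable template to be lost specifically in the colitis samples. With equal inputs of Trizol-extracted RNA handled alike, there is no particular reason to expect this, and intact ribosomal bands would be adequate reassurance. Your no-reverse-transcriptase controls cover genomic DNA and should show only the competitor band if they receive the spike.

Inflamed colon also contains more leukocytes and may have less surface epithelium. That could contribute appreciably to the decrease, but it concerns why the tissue contains less of the message and does not invalidate the measurement.

With the controls behaving as expected, you could conclude that NHE2 mRNA is roughly halved per unit of total colonic RNA six days after TNBS, compared with saline. This is a sound relative measurement. It does not give an absolute copy number, or distinguish reduced transcription from faster decay or a smaller share of expressing cells.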